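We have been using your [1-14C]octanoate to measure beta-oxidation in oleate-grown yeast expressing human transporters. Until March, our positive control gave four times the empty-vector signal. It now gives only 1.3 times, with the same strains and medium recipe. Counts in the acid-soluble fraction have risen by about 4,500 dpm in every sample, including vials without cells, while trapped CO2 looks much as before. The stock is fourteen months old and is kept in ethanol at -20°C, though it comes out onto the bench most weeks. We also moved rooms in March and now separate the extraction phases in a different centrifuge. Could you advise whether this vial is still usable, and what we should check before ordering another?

The vial may well be usable, but run one cell-free test before using it again or reordering. Your yeast appear fine: adding 4,500 dpm to signals of about 500 and 2,000 dpm would turn a fourfold difference into exactly 1.3-fold.

Such a uniform increase most likely comes from water-soluble breakdown products in the aging stock. The close alternative, given the March timing, is that the new centrifuge leaves some unreacted octanoate in the aqueous phase through poorer separation.

To distinguish them, take six cell-free blanks through your usual procedure. Spin three as you do now and three at the original g-force, time and temperature, ideally in the old centrifuge. Count a portion of each aqueous phase, then re-extract the remainder with fresh organic phase and count the same volume again. Count the input too, since 4,500 dpm is only about 2% of a 200,000 dpm assay.

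If the original spin or the second extraction removes the excess, separation is the likely problem and you can keep the vial. Match g rather than rpm, or try 2,000 g for 10 minutes if your tubes allow, and sample well clear of the interface. Also confirm that the aqueous phase is at pH 2 or below, because ionized octanoate stays in water.

If the counts remain aqueous despite acidification and re-extraction, the stock contains polar impurities. Radio-HPLC can confirm this, and replacement is the simplest fix. To keep working meanwhile, acidify a diluted aliquot, extract it into hexane, wash with dilute acid, and recover the octanoate into a little dilute NaOH. Neutralize and recount it before use. Avoid drying down the free acid, as it is volatile.

Your CO2 results since March should still be valid, and the acid-soluble results may be recoverable by subtracting each run's blank, with less precision. Split any new stock into tightly capped glass vials at -20°C, so that only one aliquot comes out each week.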